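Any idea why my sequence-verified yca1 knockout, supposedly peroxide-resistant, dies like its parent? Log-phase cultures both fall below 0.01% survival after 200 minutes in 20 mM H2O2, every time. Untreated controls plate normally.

Your peroxide dose is most likely far too high. Deleting YCA1 typically protects at low doses, roughly 0.4 to 3 mM for 200 minutes in log-phase cells. At 20 mM, cells die from overwhelming oxidative damage whether or not they have Yca1, so this result doesn't suggest anything is wrong with your knockout.

Run both strains side by side at 0, 0.4, 0.8, 1.2, 2, 3 and 5 mM for the same 200 minutes, keeping 20 mM for comparison. Look for a dose that leaves about 10 to 40% of the parent alive, then repeat around it with at least three independent cultures. Expect a modest advantage, perhaps a few fold. Count colonies after two to three days and normalise to each strain's count just before treatment, since untreated cells keep dividing and tenfold spot tests can miss a small effect.

Match the cultures carefully, at an OD600 of about 0.5 after at least two doublings in the same medium. Cells consume peroxide, so density changes the effective dose, and cells carried over from stationary phase are much more resistant. Dilute the peroxide freshly, remembering that a 30% stock is about 9.8 M, and stop each exposure at the same time by washing or adding catalase.

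If the curves still overlap, strain background or growth conditions are the next suspects, as the yca1 phenotype varies between laboratories. Check that both strains grow on glycerol, because petites have altered peroxide sensitivity, and test a second independent knockout, since sequencing the locus won't reveal mutations elsewhere. Your fallback is to use the strain pair and medium from the protocol you are following. If that pair separates and yours doesn't, Yca1 probably contributes little in your background. If you do see protection, confirm that YCA1 on a CEN plasmid under its own promoter restores sensitivity.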